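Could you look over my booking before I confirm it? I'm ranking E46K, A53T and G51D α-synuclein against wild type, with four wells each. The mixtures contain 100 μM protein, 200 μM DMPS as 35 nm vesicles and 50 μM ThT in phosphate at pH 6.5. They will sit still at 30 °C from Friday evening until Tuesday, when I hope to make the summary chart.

Book 25 days, and don't stop before 400 h. Your Tuesday losers could finish on top: G51D and E46K can spend 200–300 h flat or on temporary shelves, yet end around 50–80 times brighter than wild type.

Seal the plate with foil and lock the gain with wild type plateauing below 1% of maximum, or saturation may fake an endpoint. Measure circular dichroism on Friday, and fill extra wells for that and electron microscopy every 200 h, because structure keeps evolving while ThT holds steady. Chart both the early and late rankings.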